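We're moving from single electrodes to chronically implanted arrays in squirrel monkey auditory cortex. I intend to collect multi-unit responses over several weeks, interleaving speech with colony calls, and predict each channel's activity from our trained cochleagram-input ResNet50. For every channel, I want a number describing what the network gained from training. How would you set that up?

Most people would first shuffle the trained weights and call that untrained. With your network and these responses, shuffling predicts worse than starting afresh, most markedly for calls, so the gain comes out too large. That isn't established for other architectures, but arrays leave you with the same model and kind of signal.

Instantiate the ResNet50 with default initialization under several seeds, restoring no trained weights, biases or normalization statistics. Use identical preprocessing and regression procedures throughout. For each channel, report trained minus default-initialized accuracy, with a strong linear cochleagram model alongside.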